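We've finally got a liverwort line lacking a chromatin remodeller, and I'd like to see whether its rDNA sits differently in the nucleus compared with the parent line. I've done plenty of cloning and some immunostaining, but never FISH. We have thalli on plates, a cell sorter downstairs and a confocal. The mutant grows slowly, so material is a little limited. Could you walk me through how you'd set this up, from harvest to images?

I'd do FISH on isolated, fixed nuclei, which avoids cell walls and most chlorophyll background. Practise handling on the parent, then pilot 0.1%, 0.3% and 1% formaldehyde on both lines, since fixation that suits the parent can abolish a mutant's signal, even at abundant repeats. If material is short, start with 0.1%, though your line and probe may tolerate more. Choose one concentration giving intact nuclei and high, comparable detection, then process both lines together.

Harvest about 50 mg of young thallus tips at matched developmental stages. Fix in cold formaldehyde for 20 minutes under vacuum, rinse, razor chop in 0.5 ml LB01 buffer and filter through 30 µm mesh. Stain with DAPI and sort a few thousand nuclei from the main peak into a drop of sucrose buffer on a charged slide, then air dry. If yields are poor, spot the filtrate directly. Drying flattens nuclei, so embed them in acrylamide if you need true 3D distances.

Label cloned 18S and 26S fragments from your liverwort by fluorescent nick translation. Treat slides with RNase A (100 µg/ml, one hour, 37°C), which is essential because rRNA binds the probe. Rinse, postfix lightly (include this in the pilot) and dehydrate through ethanol. Add 50 ng probe in 50% formamide, 2× SSC and 10% dextran sulfate, denature at 80°C for two minutes and hybridise overnight at 37°C in a humid box. Wash three times for five minutes in 50% formamide, 2× SSC at 42°C, rinse and mount with DAPI.

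Collect 0.2 µm stacks with a 63× oil objective, about 50 nuclei from each of three plates per line, plus a no-probe control. Score the fraction of nuclei with signal, then focus number, volume and position relative to the nucleolus, blind to genotype.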